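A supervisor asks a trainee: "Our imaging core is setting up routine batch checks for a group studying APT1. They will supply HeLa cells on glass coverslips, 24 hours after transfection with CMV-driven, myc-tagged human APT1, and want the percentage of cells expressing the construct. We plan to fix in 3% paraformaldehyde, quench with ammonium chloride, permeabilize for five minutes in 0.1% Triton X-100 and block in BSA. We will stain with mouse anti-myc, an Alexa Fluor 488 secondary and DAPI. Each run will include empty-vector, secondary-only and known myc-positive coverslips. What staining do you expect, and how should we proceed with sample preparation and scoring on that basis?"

We start with a small, largely soluble protein of about 25 kDa, some of which associates with membranes through palmitoylation. After 24 hours of CMV-driven expression, we expect broad cytoplasmic staining of widely varying brightness, possibly with nuclear signal and some enrichment at the Golgi or other membranes. Since we are counting expressing cells, the exact distribution matters little.

Could we wash the protein out? A protein this size diffuses across a cell in seconds, so permeabilizing first would lose much of it. But we fix first, and a normal 15 to 20 minutes in paraformaldehyde should retain plenty through five minutes of 0.1% Triton. CMV expression usually puts cells many times above background, so even a twofold loss would affect only the dimmest. Triton also gives the antibody access to organelle-associated protein, making a hidden population of positive cells unlikely.

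Could we count false positives? HeLa cells contain endogenous c-Myc, but this scarce nuclear protein should contribute little beside the construct, and our empty-vector coverslip measures that contribution together with autofluorescence. The secondary-only coverslip reveals nonspecific secondary binding, while the known positive distinguishes failed staining from failed transfection.

That leaves sampling. At 50% positive, 400 cells give us a 95% counting interval of about five percentage points either way, somewhat wider if transfection is patchy. That is adequate for a batch check, so we can choose scattered fields in DAPI, image at constant exposure and report the fraction of cells whose signal exceeds the empty-vector threshold.

We have little risk of a misleading count from this preparation, and we should go ahead with the protocol and routine scoring as planned.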